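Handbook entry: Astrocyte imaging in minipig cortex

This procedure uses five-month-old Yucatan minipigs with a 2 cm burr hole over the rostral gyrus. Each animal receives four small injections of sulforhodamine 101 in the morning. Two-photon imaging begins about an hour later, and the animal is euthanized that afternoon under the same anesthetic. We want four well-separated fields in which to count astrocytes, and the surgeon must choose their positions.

Spread the injections across the accessible cortex as usual. Grouping them toward the midline matters when a young pig recovers and grows for weeks or months, because skull remodeling can leave the lateral cortex under bone. These animals are imaged within hours, so the hole will still frame the cortex you injected.

1. Position the animal head-up and agree on ventilation with the anesthetist. A relaxed brain is less likely to bulge against the bone when the dura is opened.

2. Open the dura and keep the surface moist. Drying and bleeding both damage the tissue and degrade the image.

3. Bring the objective over the opening and check its reach. The bony wall can obstruct the lens even where you can see the cortex by eye.

4. Choose four sites around the center, using both the medial and lateral halves. This keeps the fields separate, whereas crowding them medially would sacrifice spacing for no benefit. Stay clear of the sagittal sinus and its veins to avoid hemorrhage.

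5. Inject slowly and mark each site on a photograph of the surface vessels. Slow delivery limits reflux, and the vessels will guide you under the microscope.

6. Cover the cortex with a transparent window while the dye loads. The window limits drying and pulsation. No ring against bone ingrowth is needed, since there is no healing period.

7. Image all four sites with consistent settings, and note the time since each injection. Labeling changes with time, which can affect the counts.

8. If a site is dim, confirm its position on the photograph, then check for surface blood, reflux or a blocked pipette. These ordinary faults are the ones to pursue, because the skull cannot grow over a site in an afternoon.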